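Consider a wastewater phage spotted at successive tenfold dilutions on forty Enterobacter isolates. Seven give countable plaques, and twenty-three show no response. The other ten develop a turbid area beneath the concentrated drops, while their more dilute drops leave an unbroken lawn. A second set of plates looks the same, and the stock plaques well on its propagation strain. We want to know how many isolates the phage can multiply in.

A plaque requires one phage's descendants to spread visibly before the lawn matures. Plaques therefore imply multiplication, but slow multiplication may leave none. A concentrated drop affects many cells simultaneously, so it can mark the lawn through productive infection, abortive infection or enzyme action alike. Hosts and non-hosts can thus look identical, and the ten isolates remain unclassified.

What separates them is progeny, so we must count progeny without requiring spread through their lawns. This leads to infecting exponential-phase broth, shaking for 24 hours at a suitable temperature, removing cells, and titrating on the propagation strain.

The final titre reflects input plus progeny minus losses. Input should therefore be small, about 0.1 phage per cell, and measured at the start. Net amplification is then A = log10(final titre / starting titre).

Because noise also moves A, a rise must exceed titration error and any cell-free control change in at least two independent duplicate experiments. An isolate-only culture checks for resident phages, and an infected propagation culture verifies the assay.

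The demonstrated host count is seven plus those that pass, labelled as identified in broth.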